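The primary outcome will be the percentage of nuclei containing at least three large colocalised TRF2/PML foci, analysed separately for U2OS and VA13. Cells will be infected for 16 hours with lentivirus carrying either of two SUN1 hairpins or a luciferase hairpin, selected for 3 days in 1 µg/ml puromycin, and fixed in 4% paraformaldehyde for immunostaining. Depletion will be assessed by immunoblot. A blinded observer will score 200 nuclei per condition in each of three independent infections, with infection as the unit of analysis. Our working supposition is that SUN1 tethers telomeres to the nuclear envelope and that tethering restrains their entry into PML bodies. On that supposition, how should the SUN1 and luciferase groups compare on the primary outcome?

Both lines maintain telomeres by ALT, so they already form the telomere-containing PML bodies you are scoring. If tethering restrains entry, removing the tether should make more telomeres available to them.

Could SUN1 loss instead damage the lamina and disturb PML bodies generally? That would require widespread nuclear disruption, which is unlikely after a few days of partial depletion. Lamins assemble without SUN1, and SUN2 remains. Gross deformation would also be visible in the nuclei being scored.

Among the handling steps, lentiviral infection can provoke interferon signalling, which induces PML, and puromycin stress can alter PML bodies. However, the luciferase group receives both treatments, and surviving cells inactivate puromycin. Only a substantial difference in viral dose or hairpin toxicity would bias the comparison, and nothing suggests one. The luciferase hairpin has no intended target in these cells, while paraformaldehyde preserves these foci equally across groups.

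On your supposition, both SUN1 hairpins should give a higher percentage of nuclei with at least three large TRF2/PML foci than the luciferase hairpin, in both U2OS and VA13. The baselines and the size of the increase may differ between lines, and the hairpin giving better depletion should tend to give the larger rise.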